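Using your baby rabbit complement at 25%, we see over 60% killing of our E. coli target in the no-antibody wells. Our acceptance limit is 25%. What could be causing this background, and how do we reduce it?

The likeliest cause is a mismatch between your strain and that complement lot. Even baby rabbit serum can kill E. coli through the alternative pathway or traces of natural antibody, and lots vary considerably. Rough and K-12 strains are especially sensitive and may never meet your limit.

I'd first run one plate with complement at 25, 20, 15, 12.5, 10 and 5%, each with and without your positive antibody. Include matching heat-inactivated complement (56°C for 30 minutes), buffer alone and a time-zero count, plus a second lot if you have one. Choose the highest concentration that keeps background comfortably below 25% while preserving the reference titre. If none does, send us the lot number and results, ask about samples of other lots, and reserve the one that passes.

The next suspect is the condition of the bacteria, particularly if the same lot used to pass. Freshly thawed, roughly washed or very early log cells can be more sensitive. Compare your usual preparation with a fresh mid to late log culture from a smooth colony off the master stock, then fix the harvest OD. If the assay runs longer than an hour, try 45 to 60 minutes too. Some E. coli survive serum much better after growth in M9 glucose than in LB, so if background stays high, compare the two and check that your reference titre holds.

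The controls will show whether the assay conditions are contributing. Losses in buffer alone point to the diluent or handling, so try Hanks' solution with calcium, magnesium and 0.1% gelatin. Calculate background against inactivated complement at the same concentration, but check time zero as well, because growth in those control wells can inflate apparent killing.

If you must keep this lot at 25%, adsorb it with a washed pellet of your target strain for 30 minutes on ice, then spin cold and filter at 0.22 µm. This removes natural antibody but can cost activity, so recheck your reference titre. If background persists across lots, the fallback is a more serum-tolerant existing isolate carrying the same antigen. In a validated assay, bridge any change with your control sera.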